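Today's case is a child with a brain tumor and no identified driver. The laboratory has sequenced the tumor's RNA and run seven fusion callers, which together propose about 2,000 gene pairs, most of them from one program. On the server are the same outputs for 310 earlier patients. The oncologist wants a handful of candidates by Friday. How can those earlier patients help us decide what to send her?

Ask which callers agree before you ask how common a pair is, and do that for the earlier patients too. Standardize the gene names, match pairs in either order, and keep the callers' names attached. With seven programs, start by requiring three in the same sample. Count the earlier patients who meet that requirement and divide by 310. Now you can discard the child's candidates that exceed 10%, as long as that is well above the prevalence of your commonest driver.

Why not count every report? Imagine that our prolific program often calls this child's true fusion in tumors that lack it. A pooled count labels it a recurring artifact, and we delete it even though several programs see it here. So compute each program's own frequency as well. When only one is high, discount that vote and read the remaining evidence.

Protect known pathogenic pairs with two votes, and review those with one. These frequency rules rest more on reasoning than on testing, so try them on confirmed cases, leaving each patient out of the counts and switching that protection off.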